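A test tuned to something that responds strongly can register nothing from something that responds weakly.

In flow cytometry, staining that reveals the protein LRRK2 in human immune cells may fail to distinguish normal mice from mice without the gene. The mouse protein is there, but is probably too scarce to be seen.

In microbiology, phage can form plaques freely on bacteria whose impaired CRISPR defence still turns away plasmids. Successive infections probably swamp what protection remains. Each time, a difference of degree is recorded as absence.

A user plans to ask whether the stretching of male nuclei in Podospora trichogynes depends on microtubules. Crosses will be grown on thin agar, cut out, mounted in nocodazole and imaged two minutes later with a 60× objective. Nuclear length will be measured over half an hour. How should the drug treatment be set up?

Any concentration lifted from another organism brings that organism's threshold with it. The yeast dose of 50 µM would be our plaque test, and the fungus's sensitivity to the drug would be the real but overlooked response. Nuclei might go on stretching along surviving bundles, suggesting that microtubules are irrelevant. No shared mechanism is implied, and the fix here is more drug, not a substitute assay or strain.

Clearing Podospora microtubules on mounting can take about 350 µM, and even half that can leave bundles. Why is unknown, and experience across labs is mixed, so we ask for a pilot. Bring tubulin-GFP females and a 33 mM stock in DMSO. Test roughly twofold steps from 30 to 350 µM, freshly diluted, on trichogynes themselves, whose bundles are thicker than those of vegetative hyphae. Keep the lowest dose that clears them in two minutes, and match its solvent in controls.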